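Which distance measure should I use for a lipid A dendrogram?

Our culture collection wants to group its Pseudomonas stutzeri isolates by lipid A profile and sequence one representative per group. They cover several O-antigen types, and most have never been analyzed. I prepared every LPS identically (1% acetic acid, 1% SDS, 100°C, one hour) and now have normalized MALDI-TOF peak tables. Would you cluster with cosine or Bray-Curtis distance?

Either could group isolates by how well they hydrolyzed. One species can include resistant strains whose clean spectra represent only part of their lipid A.

Before clustering, compare each isolate's treated and untreated LPS, equally loaded, on a silver-stained gel. If over a tenth of the ladder remains, judged against diluted starting material, run an hourly, four-hour series at 100°C with acid and SDS at 2% each, then 4% if necessary. Reacquire those spectra using the mildest effective conditions. Cross-check them against fresh LPS preparations boiled in 1 M acetic acid for 1.5 to 4 hours, and then build your tree.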